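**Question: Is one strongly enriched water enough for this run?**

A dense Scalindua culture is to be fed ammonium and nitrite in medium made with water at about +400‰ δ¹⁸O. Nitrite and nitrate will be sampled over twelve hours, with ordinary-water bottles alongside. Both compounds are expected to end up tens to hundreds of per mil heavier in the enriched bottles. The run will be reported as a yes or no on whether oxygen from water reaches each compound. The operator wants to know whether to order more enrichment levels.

**Answer:** One enriched water and its controls are enough.

Extra levels are needed when the time courses will be fitted for oxygen isotope effects. In dense Scalindua cultures, the fitted effects for nitrite oxidation and reduction shift by several per mil as the water gets heavier, and the nitrate term calculated from the fits shifts too. Such work calls for about four graded waters, fitted separately before any pooling.

This run asks only whether water oxygen arrives in nitrite and nitrate. That is read directly from the measurements, with no fitted isotope effect involved. Whatever causes the fits to drift, it cannot undo such a large difference between enriched and ordinary bottles, and a strong label makes that difference easier to see.

**Action:** Split the culture between the two media, take starting samples and follow δ¹⁸O in both compounds as planned. Compare the enriched bottles with the controls at matching times. For each compound that rises clearly above its control, report that water oxygen enters it.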